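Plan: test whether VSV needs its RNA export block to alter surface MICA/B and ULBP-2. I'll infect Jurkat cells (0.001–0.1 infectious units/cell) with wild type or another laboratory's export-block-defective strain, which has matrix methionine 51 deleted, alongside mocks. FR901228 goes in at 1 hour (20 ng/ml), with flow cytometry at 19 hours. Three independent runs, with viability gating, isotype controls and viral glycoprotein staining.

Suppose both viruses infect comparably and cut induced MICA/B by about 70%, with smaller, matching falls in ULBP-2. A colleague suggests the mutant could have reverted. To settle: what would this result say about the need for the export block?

I first ask what reversion would take. VSV makes substitutions at roughly one in 10,000 to 100,000 bases copied, so a point mutant can revert readily. Restoring a deleted codon requires inserting three particular bases at one site, which is orders of magnitude rarer.

Could a rare revertant take over anyway? Nineteen hours allows roughly three cycles. Even starting at a generous one in 10,000, with a tenfold advantage each cycle, it would reach only about a tenth of the virus, and too late to matter. Matching a 70% fall would require it to occupy most infected cells while the ligands were accumulating. A stock mix-up could do that, but nothing here suggests one, and sequencing the matrix gene would readily answer my colleague.

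I also wonder whether saturation could conceal a difference, since spread may infect nearly every cell by 19 hours. That could hide a modest contribution to speed, which the hundredfold dose range should help expose. However, this deletion severely impairs the export block, so if the block were essential, I would expect substantial ligand recovery at comparable glycoprotein staining. There is none.

I would conclude that the matrix protein's RNA export block is not required to reduce induced surface MICA/B, or for the smaller ULBP-2 fall, in these Jurkat cells. Reversion is not a credible explanation. The result leaves open which other viral effect, such as reduced translation or altered trafficking, is responsible.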